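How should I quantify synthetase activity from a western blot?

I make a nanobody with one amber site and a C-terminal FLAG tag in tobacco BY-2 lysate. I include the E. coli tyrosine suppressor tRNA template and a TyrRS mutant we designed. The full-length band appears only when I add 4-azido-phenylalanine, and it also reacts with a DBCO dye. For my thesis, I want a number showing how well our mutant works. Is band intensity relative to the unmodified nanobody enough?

You need another lane first, containing everything except your mutant. With this azide and tRNA, BY-2 lysate can read through amber on its own, most likely because a tobacco synthetase accepts the analogue. That would give an azide-dependent, clickable band even if your design did nothing. The explanation is tentative, since it comes from fluorescence alone and the host enzyme is unknown, but the extra lane will show what your lysate does.

Set up five reactions side by side: the full mix, the mix minus synthetase, the mix minus azide, a blank without templates, and the nanobody without an amber codon. Sensible starting amounts are 5 mM azide, 25–75 nM PCR-made tRNA template and 1–5 µM mutant. Purify the mutant, because adding lysate that is still expressing it can wipe out most of your yield, probably by tying up the expression machinery.

Load equal volumes on one blot and measure FLAG signal within the linear range. Subtract the blank lane from each value. If C is the full mix, H the mix minus synthetase and R the ordinary nanobody, your proposed C/R measures total suppression. H/R measures what the lysate achieves alone. The number you want is (C − H)/R, which you should label as the gain from adding the mutant. The two routes share tRNA and ribosomes, so it is neither a turnover rate nor the proportion of nanobody your mutant supplied.

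Claim activity only if C exceeds H across independent reactions. Matching bands, or bands that ignore enzyme dose, leave open both an inactive mutant and a masked one. When both are nearly as strong as R, cut back the azide or tRNA template and run a dose series that includes zero.

Then cross-check with O-propargyl-tyrosine, if your mutant accepts it, using both omission lanes again. Keep the DBCO labeling, or use mass spectrometry, to verify the azide product, remembering that neither reveals which enzyme charged the tRNA. Repeat the controls whenever you switch lysate, tRNA or analogue.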